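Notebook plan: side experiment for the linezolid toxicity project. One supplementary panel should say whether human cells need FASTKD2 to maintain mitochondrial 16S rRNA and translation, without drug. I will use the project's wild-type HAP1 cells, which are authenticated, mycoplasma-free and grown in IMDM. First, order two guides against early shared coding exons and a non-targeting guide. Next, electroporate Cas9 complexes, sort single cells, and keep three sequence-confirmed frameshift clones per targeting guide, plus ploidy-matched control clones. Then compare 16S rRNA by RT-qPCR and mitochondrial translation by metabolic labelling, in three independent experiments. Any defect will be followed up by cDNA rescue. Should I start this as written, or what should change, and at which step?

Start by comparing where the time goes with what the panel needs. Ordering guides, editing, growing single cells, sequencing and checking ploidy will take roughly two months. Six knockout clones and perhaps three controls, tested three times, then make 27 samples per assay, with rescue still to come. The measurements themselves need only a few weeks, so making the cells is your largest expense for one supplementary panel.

That accounting does not establish that the cells can answer the question. They were chosen because the project already uses them, so is there any evidence that they contain FASTKD2? Being authenticated and mycoplasma-free says nothing about one gene's expression. Disrupting a silent gene should leave 16S rRNA and translation unchanged, and every independent clone would repeat the same empty result.

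First principles give no reason to suspect this particular gene in this particular line. The exception had to be found by measuring: wild-type HAP1 can lack both its mRNA and its protein. Nobody knows why or how often, and laboratories differ, with some parental cells apparently expressing it. A few days spent on your own stock will settle the matter before you commit two months.

Change the start of the plan. Given the risk that FASTKD2 is already absent, measure it in your parental cells by RT-PCR and immunoblot before ordering anything for editing, using 143B as a positive control. Keep HAP1 if it clearly expresses the protein, and otherwise carry out the knockout in 143B.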